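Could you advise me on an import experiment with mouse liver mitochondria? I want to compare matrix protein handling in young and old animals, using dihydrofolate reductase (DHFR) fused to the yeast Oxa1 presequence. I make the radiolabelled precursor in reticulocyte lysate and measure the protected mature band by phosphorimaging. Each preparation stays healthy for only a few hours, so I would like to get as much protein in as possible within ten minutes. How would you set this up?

I would transfer the precursor straight from the translation tube to the mitochondria. Skip the customary ammonium sulfate and urea treatment. Although it unfolds DHFR, it can cost you import with Oxa1, whose presequence recruits the lysate co-chaperone TOMM34. Losing that partner is the likely explanation.

Prewarm the mitochondria at 30°C in your usual liver import buffer, with ATP and a respiratory substrate such as succinate. Only then add undiluted lysate, mixing as it goes in. Avoid making a diluted precursor master mix, which encourages aggregation. Start at 1% lysate and vary both lysate and mitochondria until uptake stops rising. Stop with tenfold dilution into ice-cold isotonic buffer, then treat with 100 µg/ml proteinase K on ice for 30 minutes.

This advice rests on yeast mitochondria, so check it once with liver. Import equal shares of one translation, one untouched and one denatured, each with an uncoupled control to reveal protease-resistant DHFR outside. Use the preparation that delivers more protected mature protein in total, and use it for both age groups.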